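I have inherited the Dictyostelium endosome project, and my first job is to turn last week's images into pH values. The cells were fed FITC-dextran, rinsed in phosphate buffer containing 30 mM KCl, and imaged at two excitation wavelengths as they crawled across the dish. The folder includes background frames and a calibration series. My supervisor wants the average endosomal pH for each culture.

Does that potassium matter? Above roughly 25 mM monovalent ions, vesicles being isolated can stick together and lose their acidity, so I would use low-salt HEPES/Tris with 210 mM sucrose for a fractionation. Even then I would test several salt levels, since labs disagree about the effect.

But these cells were crawling. Their endosomes were still in cytoplasm, with ATP for pumping, and never went through isolation. I will analyse them normally by subtracting background, taking the excitation ratios, converting them with the calibration, and averaging for each culture.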